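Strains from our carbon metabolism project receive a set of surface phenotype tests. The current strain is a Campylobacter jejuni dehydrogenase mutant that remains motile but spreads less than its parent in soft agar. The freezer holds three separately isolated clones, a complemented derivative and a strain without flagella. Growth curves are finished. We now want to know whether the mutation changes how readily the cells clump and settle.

Use Mueller-Hinton (MH) broth with 0.002% Tween-20 and make 24 hours the main reading. A mutant with partly impaired flagella can be indistinguishable from its parent in the customary phosphate-buffered saline (PBS), and also in plain MH broth.

1. Collect overnight growth of every strain from MH agar into MH broth. Include all three clones, because phase variation can alter any one of them.
2. Set up three glass tubes per strain, each holding 5 mL at OD600 1.0 and including 10 µL of 1% Tween-20. The detergent may weaken adhesion enough to expose slower clumping, although that explanation is untested.
3. On the first run, prepare matching tubes in PBS and plain broth. Support for the recipe is narrow, so check how your own mutant responds.
4. Withdraw the top 1 mL at once and measure OD600 against the matching medium. This gives each tube its own starting value.
5. Stand the remaining 4 mL in air at room temperature. Avoid moving the rack, which resuspends cells.
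6. Gently measure the top 1 mL at 24 hours and again at 48 hours. A slow mutant can catch up, so the later reading alone may miss it. If parent and mutant both clear by 24 hours, add earlier readings from separate tubes.
7. Express autoagglutination as 100 × (starting OD − later OD) / starting OD. Expect a partial defect to lie between the settled parent and the suspended aflagellate strain. Good separation of those controls does not prove that a partial defect would show.
8. Fix the conditions and repeat with fresh cultures. Report all media tried, so that readers can see what the result depends on.
9. Confirm with the complemented strain, flagellar counts by electron microscopy and swimming in 0.4% MH agar. Normal settling in one medium cannot establish that the flagella are normal.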